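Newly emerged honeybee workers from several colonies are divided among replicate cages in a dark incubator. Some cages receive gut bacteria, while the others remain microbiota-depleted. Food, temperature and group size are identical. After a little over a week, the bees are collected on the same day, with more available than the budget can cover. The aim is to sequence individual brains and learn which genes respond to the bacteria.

Consider what produces each brain's expression. By day 8, even in darkness, some caged workers become forager-like while their age-mates remain nurse-like. Suppose treatment shifts a gene's log expression by T, and the forager-like state shifts it by S. If a fraction p of a group is forager-like, then:

Expected group difference = T + S × (p in treated bees − p in controls).

Comparing groups directly assumes that the last term vanishes. However, p varies widely among cages, and state can be associated with roughly ten times as many brain genes as microbiota. Chance imbalance can therefore imitate T or cancel it. Since age cannot reveal state, you must measure it before choosing brains.

1. Sample surplus bees randomly. Add nurses with pollen-filled guts and returning pollen foragers from the source hives as references.
2. Weigh bodies and guts. While dissecting brains, score hypopharyngeal glands blind, from 1 (degenerated) to 5 (fully developed).
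3. Keep gutted abdomens at −80°C, unwashed and unhomogenized. Extract for ten minutes in hexane, concentrate to about 100 µL, and run gas chromatography–mass spectrometry in treatment-balanced batches.
4. Remove failed extractions, non-hydrocarbons, compounds always below 0.1%, and those present in under half of every treatment's samples. Divide peak areas by total hydrocarbon area.
5. Cluster by Euclidean distance and Ward's criterion, naming clusters from the references. Confirm separation by Bray–Curtis ordination, and check that forager-like bees average lower weights and gland scores. Allow intermediates.
6. Tabulate states by cage and treatment. Using all collected cage bees, fit the binomial model state ~ treatment + (1 | colony/cage).
7. If treatment changes p, the last term contains real effect, so choose brains randomly and report adjusted and unadjusted results. Otherwise, follow a preset rule: balance states, or use the commoner if one is scarce.
8. Fit expression ~ treatment + state + batch + (1 | colony/cage), and assess overlap between treatment and state genes with a hypergeometric test.

The gain from this correction is inferred rather than directly tested. Refit without state to see how much your conclusions depend on it.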